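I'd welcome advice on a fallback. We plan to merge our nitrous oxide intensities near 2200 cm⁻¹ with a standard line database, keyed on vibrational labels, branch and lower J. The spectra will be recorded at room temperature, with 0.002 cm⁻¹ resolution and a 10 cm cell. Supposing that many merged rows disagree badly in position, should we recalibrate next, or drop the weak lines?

Either move assumes that rows with equal keys describe one object. Keys can be wrong independently of the data they index, and then improving the data does nothing for the mismatch.

A mistaken branch would set your line against a transition to another upper J. That would give jumps in either direction, for strong and weak lines, and you might discard good measurements.

HITRAN2020 has this unexplained fault on a large fraction of its main hydrogen cyanide isotopologue's lines, whose positions, intensities and lower states remain intact. For nitrous oxide it is only a possibility, but check it first. Pair the database with its parent list by exact lower state, wavenumber and intensity, trying 0.005 cm⁻¹ and a twofold tolerance, and count conflicting upper labels. Test those, and your own assignments, by comparing E″ + ν with trusted levels. If errors are negligible, keep your keys. Otherwise repair branch and parity and merge again, without a wavenumber window.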